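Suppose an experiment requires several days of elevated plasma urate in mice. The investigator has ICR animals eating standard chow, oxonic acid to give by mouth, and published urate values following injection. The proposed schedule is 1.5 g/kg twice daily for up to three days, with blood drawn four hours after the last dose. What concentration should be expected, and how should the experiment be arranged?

Let urate be produced at rate P and removed by uricase clearance U and other clearance R. Near steady state, its concentration is P/(U + R). Inhibiting a fraction f of uricase, with everything else unchanged, gives:

Treated/saline = (U + R)/[(1 − f)U + R].

Dose enters only through f, which depends on absorption and elapsed time. Injection data therefore cannot fix the oral ratio. Inhibition appears incomplete on the proposed schedule, so plan on a ratio near one for those conditions only.

Supplying a precursor increases P. Adding 1.5 g/kg inosine per dose yields only about 120 µM, the bottom of the human normal range. Other conditions can permit a rise without it, as with oral potassium oxonate at 250 mg/kg daily for seven days in male Kunming mice, alongside kidney injury. The equation cannot tell us which difference is responsible. Evidence is limited and varies by laboratory, so measure your own response:

1. Borrow effect sizes only when species, strain, route, dose, duration, purine intake and sampling time match.
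2. Choose the combination or the seven-day regimen if a rise is essential, checking the kidneys with the latter.
3. Because f changes over time, pilot saline and inhibitor at roughly one, two, four and eight hours. Include inosine and combination groups if using the precursor.
4. Compare the combination with inhibitor alone to attribute effects to urate, using inosine alone to check precursor effects.
5. Make baseline samples quantifiable, start the top standard near 300 µM for the combination, and adjust from the pilot.
6. Dilute plasma immediately in ice-cold 5% perchloric acid and assay within a day. Make fresh stocks near 0.5 mg/mL, since concentrated alkaline stocks can crystallize during refrigeration.
7. Confirm urate where and when you measure the outcome. Tissue may not follow plasma, which falls back over one to three days after dosing ends.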